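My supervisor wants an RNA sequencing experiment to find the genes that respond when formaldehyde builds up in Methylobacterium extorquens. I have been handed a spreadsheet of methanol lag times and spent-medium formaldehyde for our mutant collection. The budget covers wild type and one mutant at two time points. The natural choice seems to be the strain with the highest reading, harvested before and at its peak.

That choice could waste my budget. The strongest releaser may be viable and normal inside, and even real internal peaks can precede external ones by hours.

Before booking sequencing, I'll inoculate candidates and wild type densely, near OD600 0.2, and sample the lag every two hours. I'll bead-beat medium-free pellets from 5 mL, measure formaldehyde with Purpald, and express the amount per total cell volume, while plating for viability. I want a mutant whose pool exceeds wild type's as survival falls. Its internal curve will set my harvest times.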